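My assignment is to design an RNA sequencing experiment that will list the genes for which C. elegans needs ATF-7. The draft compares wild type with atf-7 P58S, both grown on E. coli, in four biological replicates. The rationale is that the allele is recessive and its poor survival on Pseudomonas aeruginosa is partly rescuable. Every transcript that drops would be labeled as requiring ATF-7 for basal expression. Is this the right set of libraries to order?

Sequencing will not change what this allele is. P58S is a gain of function that holds targets down, despite its recessiveness and rescue. I would be labeling genes repressed by the mutant protein as genes that need the normal one. Nulls have roughly normal basal target expression.

First I need both genotypes on atf-7 RNAi and on empty vector, feeding L4 parents and collecting their progeny. Transcripts that rebound in the treated mutant are being kept low by its product. I can check this cheaply by qPCR, including the depletion itself, before making libraries.

For normal function, I need two independent nulls and wild type under both conditions. I will expose L4 worms to P. aeruginosa for 4 hours at 25°C, with parallel E. coli plates. Nulls lose induction, which the draft would miss entirely. Their normal baseline also hides repression, which shows when removing atf-7 restores basal expression in a pmk-1 null.

I will revise the order and build the list of ATF-7-dependent genes from the exposed and unexposed nulls.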